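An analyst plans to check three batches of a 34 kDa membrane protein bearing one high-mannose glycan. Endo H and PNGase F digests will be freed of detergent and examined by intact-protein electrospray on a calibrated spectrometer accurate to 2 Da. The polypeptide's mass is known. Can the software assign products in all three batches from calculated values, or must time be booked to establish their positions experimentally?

Signal suppression by detergent comes to mind first, but the cleanup deals with it.

Predicting a signal's position from mass alone is risky whenever the instrument also responds to other properties. On SDS gels, the single GlcNAc spared by Endo H can produce a visible step that its 0.2 kDa would hardly suggest, probably because shape, charge or detergent binding contributes. Resolution there has to be found by experiment.

This analyst, however, is measuring mass-to-charge ratios, and the masses derived from them do not depend on how a protein moves through a gel. Arithmetic is sufficient. Endo H leaves the polypeptide plus 203 Da, while PNGase F leaves it plus 1 Da, by converting asparagine to aspartate. The 202 Da difference far exceeds the instrument's error. She should enter those two values and process all three batches without an extra session.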